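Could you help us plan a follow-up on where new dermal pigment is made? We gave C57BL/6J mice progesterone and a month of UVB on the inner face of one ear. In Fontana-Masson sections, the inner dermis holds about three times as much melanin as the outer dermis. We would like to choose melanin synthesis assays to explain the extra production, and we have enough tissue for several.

Dividing one face by the other is customary, but shaded dermis can lose melanin while exposed dermis gains it. With equal baselines, your threefold ratio could mean 50% up, 50% down and nothing extra overall. Before choosing assays, process matched, sham-irradiated mice given progesterone alongside yours. Measure dermal melanin area per millimeter of ear, then divide each face, and their sum, by its sham counterpart, with confidence intervals. Claim extra pigment only if the sum rises. Opposite changes with a steady sum suggest studying distribution, although movement across the cartilage remains unproven.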